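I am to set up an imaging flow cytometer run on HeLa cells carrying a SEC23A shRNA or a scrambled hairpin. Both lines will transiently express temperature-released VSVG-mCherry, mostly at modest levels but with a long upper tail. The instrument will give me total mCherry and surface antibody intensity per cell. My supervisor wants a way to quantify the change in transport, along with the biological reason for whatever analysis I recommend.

Averaging everything would mainly describe modest expressers, whereas SEC23A depletion hurts bright cells more. I'll retain healthy bright cells, rule out saturation, and compute background-corrected surface/total for each positive cell. Using mCherry bins fixed beforehand, I'll compare hairpins at matched expression across repeats, then shift the boundaries as a check.

Why bright cells suffer more is not established. SEC23B sustains most transport at modest loads and might fall short at high ones, or bright cells might have more ER stress. Binning cannot distinguish these. I'll say so, and pool only if my bins show a flat effect.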